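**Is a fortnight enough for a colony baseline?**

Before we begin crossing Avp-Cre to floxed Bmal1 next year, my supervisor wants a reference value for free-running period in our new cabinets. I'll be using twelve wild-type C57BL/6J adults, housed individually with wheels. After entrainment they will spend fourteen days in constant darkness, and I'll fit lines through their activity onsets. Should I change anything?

**Best answer**

Your plan suits the job. Recording length becomes a trap when you ask whether a weak rhythm lasts. In one line with Bmal1 removed from AVP neurons, wheel rhythms usually become undetectable after about 10 to 20 days without light, even though a weak home-cage rhythm appears to remain in most. Not every lab sees the same thing, so if you ask about persistence in next year's knockouts, check them for four weeks or more in matched cages with and without wheels.

The twelve mice you're recording now are wild types. With intact clocks, they keep a strong free-running rhythm, and ordinary wheel recording measures its period well.

Leave out the first couple of days if the onsets are still settling, then regress onset time against day for each animal. Period is 24 hours plus the slope in hours per day, so progressively earlier onsets mean a period below 24 hours. Give the mean and spread, noting the equipment and days used. Keep the wheels and run your fortnight.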